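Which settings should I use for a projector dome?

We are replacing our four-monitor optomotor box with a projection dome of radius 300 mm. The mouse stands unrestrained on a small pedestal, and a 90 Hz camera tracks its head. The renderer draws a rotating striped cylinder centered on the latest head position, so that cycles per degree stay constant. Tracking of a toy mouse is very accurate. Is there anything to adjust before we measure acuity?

Best answer: Yes, make the cylinder follow the head more slowly. Whenever its center shifts, stripes swell on one side of the dome and shrink on the other. A quick swell can startle a mouse as an approaching object would. The mouse jerks, the cylinder follows, and the mouse jerks again, which can spoil tracking and may lower apparent acuity. Your toy cannot reveal this because it never reacts.

Set the center to the mean of the last 60 head positions, about 0.7 seconds on your camera, filling the buffer initially with the first valid position. Keep stripe rotation and the head angles you score out of this filter. Avoid One Euro filters and dead zones, since both pass sudden large movements.

Then log head and center positions with live mice. If shifts and jerks keep triggering each other, lengthen the window until they stop, and use that setting for every group. The cost is small, since a temporary 9 mm offset in your dome changes spatial frequency by up to about 9/300, or 3%.

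The evidence for this loop is only qualitative, so trust your live check over my starting number.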